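Staining for βIII-tubulin is meant to show how much axon has regrown from a cultured piece of retina. It works while axons account for the signal. Once the retina has been deprived of blood, more glial cells migrate out, some making the same protein, and regrowth is overstated. In general, specificity belongs to the conditions in which it was tested, and a new state or tissue can add unintended cells to the count.

**Exercise**

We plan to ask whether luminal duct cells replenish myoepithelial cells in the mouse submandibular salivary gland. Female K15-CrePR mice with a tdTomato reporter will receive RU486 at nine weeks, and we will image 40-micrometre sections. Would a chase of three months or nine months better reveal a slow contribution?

**Solution**

Neither is interpretable until we know who starts out red. K15 corresponds to the tubulin stain, duct cells to the axons, and any directly labelled myoepithelial cells to the glia. If such cells persist, either chase would exaggerate replenishment. A second stain can unmask glia at the end, but here it must be used at the start, since a final stain cannot reveal ancestry.

For salivary glands this is only a suspicion. It comes from paw sweat glands, where K15 appears to become less selective with age: adult pulses as short as two days can mark myoepithelial cells, so luminal tracing uses induction on postnatal days 5–9, followed by ageing. Even there the reports are mixed, and the window may not transfer.

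Pilot both pup and adult induction, and stain soon afterwards for K8 and smooth muscle actin. Choose an age that gives clear luminal labelling and almost no myoepithelial labelling, or change drivers. Then chase for nine months, alongside vehicle controls.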